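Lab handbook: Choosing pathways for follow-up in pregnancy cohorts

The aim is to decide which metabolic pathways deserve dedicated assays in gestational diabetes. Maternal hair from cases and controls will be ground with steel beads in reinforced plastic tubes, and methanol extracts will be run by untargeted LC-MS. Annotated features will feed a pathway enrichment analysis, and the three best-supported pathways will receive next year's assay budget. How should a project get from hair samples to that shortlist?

Most people would start by adding methanol to the tube they ground the hair in, trusting the blank filter to clean up afterwards. That saves powder but raises contamination, so the filter can delete real metabolites that overlap with contaminants. Enrichment analysis cannot credit a pathway for members that were deleted, and the budget may go to the wrong ones. The main safeguard is to move and weigh the powder while it is dry. The surrounding settings are our working defaults.

1. Give the tubes three 1 mL methanol rinses, and give the beads three washes each in water and isopropanol. This removes surface residue. Dry both.
2. Vacuum-dry washed hair to constant mass, which takes around five hours, so that hidden water is not counted as sample.
3. Snip it into pieces of about 1 cm and grind it dry with three beads for about 30 seconds. Extra time in a Mini-BeadBeater-24 adds no features.
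4. **Pour the powder into a clean, tared Eppendorf tube and weigh it.** This keeps the used plastic and beads out of the extraction. Scraping or rinsing the old tube into the sample would defeat the purpose.
5. Extract the metabolites with 1 mL of methanol and one hour of sonication on ice. Spin down the solids, evaporate the supernatant, and reconstitute it in 100 µL of 1:1 acetonitrile and water for injection.
6. Run hair-free blanks through everything, with grinding and a mock transfer, since the transfer may not remove all background. Exclude features under three times the blank intensity.
7. Divide each remaining intensity by the mass from step 4. Recovery varies between tubes, and uncorrected losses could look like biological differences.
8. Compare cases with controls on the corrected values, run the enrichment with the retained, annotated metabolites as the reference set, and shortlist the three best-supported pathways.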